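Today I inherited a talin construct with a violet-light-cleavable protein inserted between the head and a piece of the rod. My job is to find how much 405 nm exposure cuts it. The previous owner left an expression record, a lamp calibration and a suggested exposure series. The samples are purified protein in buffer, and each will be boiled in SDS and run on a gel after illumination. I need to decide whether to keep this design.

An insert like PhoCl becomes a problem when a loaded linkage must separate within seconds in a living cell. Tension cannot be trusted to hurry its release, and I would use AsLOV2-Zdk2 for that job. My samples, however, get boiled in SDS, which separates cleaved fragments however long they would otherwise cling together. I am measuring only backbone cleavage, so the design can stay. I will run the exposure series beside an unlit sample, quantify intact and fragment bands, and take the shortest exposure at which cleavage levels off.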